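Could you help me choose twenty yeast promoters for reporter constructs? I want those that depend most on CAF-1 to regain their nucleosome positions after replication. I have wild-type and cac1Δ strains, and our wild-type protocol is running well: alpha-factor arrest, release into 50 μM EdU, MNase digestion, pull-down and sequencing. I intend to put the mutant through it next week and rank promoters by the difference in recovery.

Change the label before ranking anything. Wild type tolerates that EdU dose, but in cac1Δ it can activate the checkpoint and severely impede S phase. Your top promoters could simply reflect replication stress, which later harvesting will not remove. Use a density shift for both strains, including a fresh wild-type series.

1. Grow at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until DNA is uniformly heavy.
2. Apply alpha factor for 90 minutes in heavy medium, then 60 in light rich medium.
3. Release into light medium at 23°C without EdU. Fix about every five minutes from 33 to 60, and at 80.
4. Digest with MNase and band the purified DNA in CsCl (1.4 g per gram of Tris-EDTA).
5. Dialyse and sequence the replicated heavy-light and unreplicated heavy-heavy fractions.

Confirm that early heavy-light reads spread similarly from origins in both strains. Then rank promoters by how much longer their replicated profile takes to match the unreplicated one in cac1Δ, comparing similar DNA ages. The ranking will miss differences confined to roughly the first five minutes.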